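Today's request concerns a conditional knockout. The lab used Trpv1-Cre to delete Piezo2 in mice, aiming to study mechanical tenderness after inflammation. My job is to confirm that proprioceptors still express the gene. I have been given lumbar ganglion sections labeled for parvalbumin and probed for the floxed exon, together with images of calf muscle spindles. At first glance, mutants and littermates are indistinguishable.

Proprioceptors are already specialized by target muscle in the embryo, when some destined for the back express Trpv1. Any deletion made then is permanent, and these slides would scarcely sample it.

The affected fraction is subtype share times fraction recombined. If a quarter of back-type cells recombined, I would expect roughly 0.1 × 0.25, or 2.5%, at L3-L4, which I could mistake for probe failure. Mid-thoracic ganglia would give about 0.6 × 0.25, or 15%.

So my priority is to request T6-T9 ganglia from both genotypes and score the exon signal in cells expressing parvalbumin and Runx3, level by level. Cell numbers alone will not do, since a neuron can lose Piezo2 and live.

I also want a reporter cross. There I will look for labeled VGLUT1 endings in erector spinae versus calf, and on ChAT-stained neurons of the median versus lateral motor column. Reporter labeling only estimates deletion, and I do not know how much to expect. Until the thoracic results arrive, my conclusion covers hindlimb proprioceptors only.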